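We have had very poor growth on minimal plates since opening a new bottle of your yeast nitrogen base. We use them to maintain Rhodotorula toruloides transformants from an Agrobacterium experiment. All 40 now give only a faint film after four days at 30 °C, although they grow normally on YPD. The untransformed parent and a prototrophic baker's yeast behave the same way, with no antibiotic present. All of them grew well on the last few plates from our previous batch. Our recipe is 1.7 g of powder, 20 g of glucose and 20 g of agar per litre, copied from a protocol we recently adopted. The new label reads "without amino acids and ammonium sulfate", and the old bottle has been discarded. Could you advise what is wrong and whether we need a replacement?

Your plates are missing a nitrogen source, and you do not need a replacement. This formulation is used at 1.7 g per litre with nitrogen added separately. Your previous bottle most likely included ammonium sulfate, and the faint film is growth on reserves and traces of nitrogen.

For one litre:

1. Dissolve 1.7 g of yeast nitrogen base, 5 g of ammonium sulfate and 20 g of glucose in water to 200 ml, then filter sterilise.
2. Autoclave 20 g of agar in 800 ml of water and cool to about 55 °C.
3. Warm the filtered solution, mix it into the agar and pour.
4. Streak the parent, the baker's yeast and a few transformants from YPD. You should see good growth in two to three days at 30 °C, and can then transfer the rest.

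If you add G418, hygromycin or nourseothricin, use 1 g per litre of monosodium glutamate instead of ammonium sulfate, which can weaken selection. Include the parent to confirm that it is still inhibited.

Please also record the formulation in your protocol, as the version containing ammonium sulfate is used at 6.7 g per litre. Should the controls still fail with nitrogen added, send us the lot number so that we can investigate.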